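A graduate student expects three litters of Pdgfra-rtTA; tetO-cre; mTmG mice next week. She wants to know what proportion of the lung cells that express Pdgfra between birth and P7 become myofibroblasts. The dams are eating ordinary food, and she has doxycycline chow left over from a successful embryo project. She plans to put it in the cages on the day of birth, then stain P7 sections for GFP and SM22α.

A cell turns green only if enough doxycycline reaches it, and a nursing pup eats no chow.

**Question 1. Why might the diet that worked for embryos disappoint here?**

Embryos receive the drug through the placenta. Newborns depend on milk, which probably supplies too little, so many Pdgfra-expressing cells may stay unlabeled. Injecting the mother would still rely on milk.

**Question 2. What should the student do?**

She should keep ordinary food until delivery. At P0, she should weigh each pup and inject 100 mg/kg doxycycline intraperitoneally with a 30-gauge or finer needle. At 10 mg/mL in sterile saline, a 1.4 g pup needs 14 µL. The dam then eats 625 mg/kg doxycycline chow from P0 to P7.

**Question 3. If nearly all green cells express SM22α, was induction efficient?**

That cannot be concluded, because sparse labeling could give the same proportion. She must count the fraction of PDGFRα-positive cells that are green and check background in undosed pups of the same genotype. The benefit of injection rests on limited evidence, so this count matters.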